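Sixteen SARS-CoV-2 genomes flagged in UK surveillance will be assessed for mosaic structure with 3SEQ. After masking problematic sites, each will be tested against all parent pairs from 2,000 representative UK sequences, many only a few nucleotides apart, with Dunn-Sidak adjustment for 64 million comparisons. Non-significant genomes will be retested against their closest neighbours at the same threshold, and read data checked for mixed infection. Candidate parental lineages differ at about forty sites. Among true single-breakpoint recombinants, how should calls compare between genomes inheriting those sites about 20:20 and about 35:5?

It helps to follow what survives from each genome to its p-value. Of about 30,000 bases, masking removes some, and 3SEQ then keeps only sites where the parents differ and the child matches one of them. Your evidence is therefore the ordering of about forty sites, and even a perfect mosaic has a minimum attainable p-value.

For a 20:20 split there are about 1.4 × 10^11 possible orderings. Allowing for the different positions an unbroken run could occupy, a clean recombinant gives p of roughly 10^-10. For 35:5 there are only 658,008 orderings, so a clean recombinant gives roughly 10^-5, and even counting just one ordering would give only 1.5 × 10^-6.

Those values then meet your correction, which at an overall 0.05 requires about 8 × 10^-10. The balanced genome narrowly passes, with an adjusted p of around 0.01, although losing four or so sites to masking or poor coverage could undo that. The lopsided genome misses by about four orders of magnitude. The correction is overly conservative because near-identical parents make many comparisons redundant, but the software's threshold gives you no credit for that.

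Retesting against closest neighbours might add a few informative sites, but is very unlikely to close that gap at the same threshold. Checking reads guards against mixed infections posing as recombinants and cannot recover missed ones.

So expect clean 20:20 recombinants generally to be called and 35:5 recombinants to be missed, even with perfect data. Your calls will favour breakpoints near the middle of the informative sites, and a non-significant result won't exclude recombination. Simulate both splits through the pipeline and report the minimum attainable p-value for each genome. For lopsided candidates, use a small, independently specified parent panel with its own correction, supported by separate phylogenetic placement of the segments and by independent samples sharing the mosaic.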